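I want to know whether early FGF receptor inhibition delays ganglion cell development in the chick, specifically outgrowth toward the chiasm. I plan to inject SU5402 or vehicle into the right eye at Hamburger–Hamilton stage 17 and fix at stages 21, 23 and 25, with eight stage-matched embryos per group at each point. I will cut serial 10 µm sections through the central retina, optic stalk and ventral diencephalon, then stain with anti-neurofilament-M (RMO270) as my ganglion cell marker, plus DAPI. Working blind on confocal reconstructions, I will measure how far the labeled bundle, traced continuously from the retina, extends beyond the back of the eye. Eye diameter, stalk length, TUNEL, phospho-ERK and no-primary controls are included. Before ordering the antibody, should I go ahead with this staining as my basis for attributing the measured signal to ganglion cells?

Neurofilament-M is not exclusive to ganglion cells, so what matters is which other neurons could put labeled axons into this bundle between stages 21 and 25. Ganglion cells are the first retinal neurons to differentiate, they express neurofilament-M as their axons emerge, and they alone send axons out of the eye. Labeling of other retinal neurons would matter in older tissue, but it cannot account for a bundle running from the retina into the stalk.

Fibers coming from the brain are the next possibility. The centrifugal projection to the retina arrives days after my last fixation, which rules it out. The ventral diencephalon does have its own early tracts, and I expect RMO270 to label them, along with nearby ocular motor nerves. That would undermine a measurement of total fluorescence, but I am following one bundle continuously from the retina through serial sections, so its origin establishes its identity.

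The longest survival time is where that tracing will be hardest. By stage 25, the leading control axons may be near the chiasm and mingling with other fibers, so measurable length could level off while treated axons catch up. However, stages 21 and 23 should capture the earlier advance, where the route is clearest. The series I already have should therefore show a delay even if the gap narrows later.

Could SU5402 make axons look shorter just by reducing their neurofilament? Staining can stop short of the growth cone tip, but the protein is abundant in the shaft and I am scoring extent, so I expect modest changes in brightness to matter little. Later ganglion cell differentiation could also shorten the bundle, but that would be part of the developmental delay I am asking about. Stage matching, eye diameter and stalk length cover general growth, TUNEL covers cell death, phospho-ERK reports inhibition, and the no-primary sections cover background from the secondary antibody and tissue.

I am confident that a neurofilament-positive bundle traced out of the retina at these stages consists of ganglion cell axons. I will order RMO270 and go ahead as planned.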